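Anyone folding DNA into tiny shapes would assume that cooling for days is safer than cooling for hours. But folding often finishes early, and the remaining warmth chiefly produces aggregates, probably from finished shapes adhering.

Now take porous plastic particles, made from solvent droplets in water. Large pores appear only at an intermediate solvent fraction, possibly because hardening must be neither fast nor slow. By different routes, generosity spoils both products.

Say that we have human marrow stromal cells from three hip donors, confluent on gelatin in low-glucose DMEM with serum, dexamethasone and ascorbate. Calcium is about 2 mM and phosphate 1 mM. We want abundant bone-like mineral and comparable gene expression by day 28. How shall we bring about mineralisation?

We must choose how hard to drive a structure's formation, and too much drive tends to cost order. Phosphate replaces time or solvent here. Add 10 mM, and we may count precipitate as bone. You must also know that the traditional donor molecule, β-glycerophosphate, delivers unevenly across people, culture ages and feeds, and that free phosphate changes marker expression.

So add 3 mM sodium phosphate, diluting a 0.3 M, pH 7.4 stock a hundredfold. This doesn't hold in every lab, so check your deposits. Use colour assays for calcium and phosphate on acid extracts, and suspect precipitation if their molar ratio falls well short of 1.63.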